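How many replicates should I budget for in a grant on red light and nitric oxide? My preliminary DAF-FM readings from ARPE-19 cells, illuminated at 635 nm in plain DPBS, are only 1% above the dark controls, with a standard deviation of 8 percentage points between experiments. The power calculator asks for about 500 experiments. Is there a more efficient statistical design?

Your effect estimate comes from unfed cells, which may not respond at all, so better statistics are unlikely to help. Fuel can even set the sign: expect roughly 15% up with pyruvate, but perhaps a fifth down with succinate.

Redo the pilot with 8 mM sodium pyruvate in DPBS, beside plain DPBS and any other intended fuel, each with same-plate dark controls. Compute 100 × (light − dark)/dark, then power the grant on the mean and spread in your final buffer. Trust those over my figures, which reflect a single cell line.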